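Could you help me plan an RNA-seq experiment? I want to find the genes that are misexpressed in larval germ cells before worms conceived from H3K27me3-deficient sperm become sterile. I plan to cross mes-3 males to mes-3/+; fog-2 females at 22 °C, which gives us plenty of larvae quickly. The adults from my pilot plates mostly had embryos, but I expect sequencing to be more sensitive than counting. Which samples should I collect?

Collect from mes-3/+; fem-2(ts) mothers, and confirm the sterility before paying for libraries. Both maternal mutations are reportedly needed. With fog-2 substituted, you may profile germ cells that were never going to fail.

Maintain mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C. Transfer L4 hermaphrodites to 24 °C, select GFP-positive females from the next generation, and verify that they have no self-progeny. Cross them to stock males raised at 15 °C, using GFP-negative males for unmarked sperm and heterozygous brothers for controls. Keep matings and larvae at 15 °C.

Collect four groups, covering both sperm types in both homozygous and heterozygous offspring, from at least three independent experiments. Let siblings mature each time. Controls should be largely fertile, whereas unmarked sperm should sterilize most offspring of either genotype. Zygotic rescue is therefore a poor first explanation for your pilot.

The maternal requirement rests on a report without comparative data, so you could later test fog-2 and warmer rearing separately against this cross. Describe your gene list as specific to the maternal genotype and temperatures used.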